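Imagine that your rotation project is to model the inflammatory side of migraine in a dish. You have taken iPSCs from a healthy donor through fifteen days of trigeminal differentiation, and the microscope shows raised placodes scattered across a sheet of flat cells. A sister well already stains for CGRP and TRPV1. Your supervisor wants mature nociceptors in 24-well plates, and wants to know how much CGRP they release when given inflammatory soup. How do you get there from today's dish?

Carry the whole culture forward, flat cells included. You will be tempted to pick out those handsome placodes, but their neighbors probably supply a signal that keeps them peptidergic. In isolation they lose CGRP and become non-peptidergic nociceptors. Your early stain offers no reassurance, since both fates begin that way. Rat astrocytes can bring back CGRP and basal secretion, but they do not bring back the response to soup. Nor can you leave the dish alone, because it will overgrow.

So coat your plates with Matrigel. Add Accutase to the culture, watch the digestion under the microscope, and gently make a single-cell suspension. Resuspend in medium containing N2, B27 without vitamin A, BDNF at 20 ng/mL, ascorbic acid at 0.2 mM and forskolin at 2 µM. The pairing of Matrigel and forskolin helps the cells survive. Now multiply your growth area by 200,000 cells/cm², counting every cell type. A 1.9 cm² well takes 380,000. Grow them to day 55 of differentiation or beyond, and don't sort them or add antimitotics without testing the consequences.

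How will you know it worked? Stain for CGRP alongside a neuronal marker. Most neurons should be positive, although the well remains a mixture. Lingering RUNX1 and RET without CGRP signal the other fate. About half your neurons should respond to 10 µM capsaicin.

Then apply soup for 24 hours, run the ELISA, and divide by vehicle release, expecting something like three- to fivefold. Four hours of 80 mM KCl is your positive control. Match forskolin everywhere, as it also drives secretion. Finally, confirm that 10 µM sumatriptan, present an hour before and throughout stimulation, suppresses the response.

Do run those checks on your own line. The evidence is limited, the signal is unidentified, and none of this is established for dorsal root ganglion neurons made through neural crest.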